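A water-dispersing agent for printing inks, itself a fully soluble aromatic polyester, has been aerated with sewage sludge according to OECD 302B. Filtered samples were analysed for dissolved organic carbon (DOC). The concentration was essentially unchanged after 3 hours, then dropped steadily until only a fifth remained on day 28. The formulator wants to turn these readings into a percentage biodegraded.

Start with the carbon balance:

DOC lost = carbon respired + carbon in new biomass + carbon sorbed.

DOC gives only the sum. The 3-hour sample constrains sorption of intact polymer, but fragments formed later may bind differently. The 80% loss is therefore compatible with much less biodegradation.

Respiration consumes oxygen and sorption does not, which supplies a second measurement. In a sealed bottle with sodium hydroxide trapping CO₂, the gas law gives:

Oxygen consumed in grams = 32ΔPV/(8.314T).

Here ΔP is pressure drop in pascals, V is headspace in cubic metres and T is kelvin. Sludge also respires unaided, so:

Biodegradation (%) = 100 × (test uptake − blank uptake)/theoretical oxygen demand.

To make the readouts comparable, measure both in the same bottles for 28 days, with ample oxygen and 100–500 mg/L solids, at 2.5–4 mg per mg test carbon.

Biomass explains a gap of roughly 10–20 points. A far larger one, with oxygen below 60%, suggests removal without mineralization. Conclude from oxygen, and check by analysing residues, since sorption is only inferred and this procedure is not standardized.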